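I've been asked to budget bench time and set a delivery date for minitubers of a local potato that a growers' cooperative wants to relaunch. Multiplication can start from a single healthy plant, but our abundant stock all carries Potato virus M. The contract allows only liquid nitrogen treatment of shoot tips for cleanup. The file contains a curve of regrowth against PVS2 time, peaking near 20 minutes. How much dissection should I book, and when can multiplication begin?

A regrowth peak marks where cells are best protected, probably including infected ones, so I can't budget from it. Shorter or moderately longer soaks are unlikely to help. I need freezing after an exposure so long that just 3–5% of tips form shoots, which I'll locate by trying 120, 135 and 150 minutes at 22°C. That target is tentative, so I'll book well over 180 tips. Multiplication must wait for the pilot, RT-qPCR after three months of recovery, and a retest after three greenhouse months. Until then, any delivery date is provisional.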